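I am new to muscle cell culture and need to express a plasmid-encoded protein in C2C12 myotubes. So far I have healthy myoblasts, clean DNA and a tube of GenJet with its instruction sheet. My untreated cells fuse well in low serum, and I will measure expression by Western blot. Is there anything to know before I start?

Best answer: Yes, depart from the manufacturer's suspension protocol, because it hampers differentiation and leaves you with little protein. Keep the myoblasts attached and let them reach about 95% confluence.

Per 35 mm dish, let 2 µg DNA and 8 µL GenJet stand in 200 µL serum-free DMEM for 15 minutes. Swap the growth medium for another 200 µL serum-free DMEM and add the complexes, which together just cover the cells. Give them 20 minutes at 37°C, then add 2 mL growth medium. About 3.5 hours afterward, rinse and start differentiation.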